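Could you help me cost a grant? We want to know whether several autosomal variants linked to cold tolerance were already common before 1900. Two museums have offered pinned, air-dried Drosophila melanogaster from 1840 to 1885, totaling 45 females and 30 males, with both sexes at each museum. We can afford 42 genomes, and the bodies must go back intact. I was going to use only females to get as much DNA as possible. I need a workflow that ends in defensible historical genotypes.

Take all 30 males and 12 females, and give the females first claim on your contingency money. How well such a small insect was preserved appears to matter more than how much tissue it had. Females may stay moist and decay longer after death, which good curation cannot reverse. Males weigh only about 1 mg, yet can deliver good genomes after well over a century.

For costing, multiply each sex's count by its assumed weak fraction and add the products. Use a third to a half for females and a tenth for males. You get four to six females plus three males, whereas your original design implies 14 to 21 weak libraries. With material this old, use the upper figure and recognize that it could be exceeded. The tradeoff is a single X at half depth in males, which does not affect your loci.

At the bench, leave each intact body in lysis buffer and proteinase K at 56°C for two hours with no agitation. Order paired 50 bp reads, as inserts should be about that long.

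Buy a small run first, then set each library's share from its insert length, mapped fraction and duplication. Once the main run is back, give more reads to genomes short of 10× depth or 80% breadth, provided they still have unique molecules. Those that remain short can usually contribute one allele per site, called as the most frequent base.

Before reporting, confirm that X-to-autosome depth is near 1 in females and 0.5 in males. Look at singletons too. If their A/T share clearly exceeds the modern value of about 55%, suspect deamination and omit them from rare-allele analyses.

Describe the rates as provisional in the grant. Evidence is sparse, other groups' experience is inconsistent, and size has not been disentangled from sex. Test the assumption by comparing male and female autosomal quality within each collection.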